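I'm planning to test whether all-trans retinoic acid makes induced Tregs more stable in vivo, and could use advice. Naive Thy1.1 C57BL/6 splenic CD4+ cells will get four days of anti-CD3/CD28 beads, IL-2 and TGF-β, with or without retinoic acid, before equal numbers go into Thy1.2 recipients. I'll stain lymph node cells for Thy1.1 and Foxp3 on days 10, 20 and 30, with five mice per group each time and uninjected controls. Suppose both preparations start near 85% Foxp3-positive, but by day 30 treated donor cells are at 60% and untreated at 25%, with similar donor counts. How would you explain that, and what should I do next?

I start with what the stain reports: the fraction of donor cells in the nodes that contain Foxp3 that day. Thy1.1 excludes host Tregs, and uninjected mice define the background. Per hundred donor cells recovered, I have 60 positives against 25, so similar totals mean about 2.4 times as many positive cells.

Could I get that with no difference in stability? Retinoic acid induces the gut-homing receptors α4β7 and CCR9, so migration deserves thought. But moving positive and negative cells alike would leave the percentage unchanged, and preferentially sending treated Tregs to the gut would lower it in peripheral nodes. I would need a roughly 4.5-fold shift in the ratio of positives to negatives, with totals coincidentally matching. That seems unlikely as the main cause, though I would keep mesenteric nodes separate because they could be enriched.

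I also wonder about the initial 15% of negative cells outgrowing the rest. Both groups start with the same share, and without antigen challenge or lymphopenia there is little to drive expansion. Outgrowth in just the untreated group should also raise its donor count, unless losses happened to compensate.

My reading is that retinoic acid conditioning gives better maintenance of Foxp3 in vivo, although the fall from 85% to 60% shows it is incomplete. Next I would transfer highly purified Foxp3-reporter-positive cells with a division dye, counting donors in nodes, spleen and gut to separate Foxp3 loss from selective survival. I would then test whether the advantage survives inflammatory challenge and whether recovered cells still suppress.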